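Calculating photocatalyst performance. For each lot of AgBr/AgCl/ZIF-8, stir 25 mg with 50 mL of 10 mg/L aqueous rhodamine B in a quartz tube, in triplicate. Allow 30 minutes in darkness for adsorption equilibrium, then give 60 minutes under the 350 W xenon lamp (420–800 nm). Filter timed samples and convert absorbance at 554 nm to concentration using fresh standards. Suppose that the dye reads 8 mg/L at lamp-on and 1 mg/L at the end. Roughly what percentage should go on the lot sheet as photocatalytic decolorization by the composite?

I picture a rhodamine molecule entering the tube. During the dark half hour, it either stays dissolved or settles on the composite, and about a fifth of the dye leaves solution. That loss needs no light, so my baseline is 8 mg/L. Could continued adsorption explain the later fall? It would have to remove another three and a half times as much after the equilibration period. Rhodamine B is too bulky to enter ZIF-8's pores readily and mostly meets external surfaces, so I expect little further uptake.

When the lamp comes on, the molecule repeatedly absorbs green light, which makes me wonder whether it would bleach unaided. In plain water it almost always returns intact to its ground state, and the 420 nm cutoff excludes the more damaging ultraviolet. Direct bleaching would need to remove tens of percent in an hour to alter the reading substantially, whereas I'd roughly expect a few percent. A catalyst-free tube can document this, but I wouldn't expect a meaningful correction.

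At the silver halide surface, the molecule can meet photogenerated oxidants or hand over an electron from its own excited state. Both routes require the composite and light. It may then lose its chromophore or shed ethyl groups, shifting its absorption towards 500 nm. Once filtered away from the solid, it should change little while waiting to be read. The measurement therefore captures loss of rhodamine B colour at 554 nm, though it doesn't establish mineralization.

I'd enter about 88%, calculated as (8 − 1)/8 = 87.5%, labelled as photocatalytic decolorization at 554 nm after 60 minutes, relative to lamp-on concentration. I'd list the 20% dark adsorption separately and reserve 90% for total removal from the original 10 mg/L.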